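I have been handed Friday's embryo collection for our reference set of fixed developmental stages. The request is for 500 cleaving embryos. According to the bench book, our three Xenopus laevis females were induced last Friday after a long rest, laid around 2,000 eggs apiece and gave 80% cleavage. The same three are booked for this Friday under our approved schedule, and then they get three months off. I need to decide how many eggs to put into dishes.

My first worry was running out of eggs, but rested females lay about as many again a week later. What I shouldn't count on is another 80% cleaving. I'll allow for roughly two-thirds of that: 0.65 × 0.80 = 0.52. So I need 500 / 0.52, or about 960 eggs, whereas last week's rate would have suggested 625. The drop is less certain than the steady yield, particularly from such a high starting rate. I'll score cleavage early, top up if necessary, and log both weeks to build our own ratio.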